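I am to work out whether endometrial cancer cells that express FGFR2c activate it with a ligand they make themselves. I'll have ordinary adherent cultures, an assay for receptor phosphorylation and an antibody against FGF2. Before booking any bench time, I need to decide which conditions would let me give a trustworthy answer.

My instinct is to starve everything for a clean background, but that could remove what I'm looking for. In one such line grown in 2D, a night in low serum brings down both the cells' FGF2 and their basal phosphorylation. Added FGF2 still gives a strong response, so my positive control wouldn't warn me. The ligand drop probably explains the signal drop, though losing something in serum could too.

I can't assume my cells will follow suit. Different labs see different things, and FGF loops in rhabdomyosarcoma and drug-resistant lung cancer cells can run without serum. Above all, then, I need cells kept in 10% serum next to cells given 16 hours in 0.5%.

Within each group, I'll treat for 30 minutes with or without 10 ng/mL FGF2, crossed with vehicle or 300 nM infigratinib. All four treatments get 5 µg/mL heparin sulphate. I'll count only what the FGFR inhibitor takes away. Spare wells from both groups, with no ligand added, will be stained for FGF2. I shouldn't worry if FGF2 adds little in full serum, since a high baseline can cover the response.

If starvation cuts basal signal, I stay in full serum. If signal and FGF2 both last, low serum is the cleaner choice. If there's no basal signal anywhere, I confirm that added FGF2 works and then write "none detected."

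Activity in full serum still wouldn't tell me who supplied the ligand. For that I need FGF2 knockdown, verified, against a non-targeting control in 10% serum. Losing the signal and recovering it with added FGF2 would support a loop. Keeping it could mean residual FGF2, a different ligand or serum, and I'd leave the question open.

I'll seed for both serum conditions first and order the knockdown reagents meanwhile.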